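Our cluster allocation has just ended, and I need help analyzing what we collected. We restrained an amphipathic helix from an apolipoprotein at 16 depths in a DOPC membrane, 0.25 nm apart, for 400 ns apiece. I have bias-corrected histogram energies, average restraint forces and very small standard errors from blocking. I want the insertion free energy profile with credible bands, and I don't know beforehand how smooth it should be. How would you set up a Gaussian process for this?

Make the noise part of what you fit, with one unknown standard deviation, σf, for the histogram energies and another, σd, for the forces. Your long runs have reduced sampling error, but they cannot make a simple kernel describe helix insertion exactly. If your small standard errors are the only allowance for disagreement, the model may shorten its length scale to follow every discrepancy. The profile then becomes unreliable and poorly constrained between windows.

Begin by collecting the energies and forces, expressed as free energy slopes, in y. Differentiate k = w² exp[−(x−x′)²/(2ℓ²)] to fill their joint covariance K, and form C = K + blockdiag(σf²I, σd²I), adding minimal jitter.

Next, choose broad normal priors for the logarithms of all four parameters. Your 0.25 nm spacing sets the scale for ℓ, and the observed energies and forces set the others. Avoid priors that pin the noise to the blocking estimates, since that would restore the original problem.

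Each window's energy zero is arbitrary, so calculate P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. An entry of H is one when an energy belongs to that window, and force rows are zero. Your log target is the leave-one-out score, ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ], plus the log priors.

Run the No-U-Turn sampler from four scattered starts, with 500 warmup steps and 1,000 draws each. This should take minutes. Accept the run when R̂ is below 1.01 and effective sample sizes top 200. Average the predictions, and build the bands from the mean conditional covariance plus the covariance of the conditional means.

Finally, check that ℓ has one mode and is not far below your spacing. Noise exceeding the blocking errors is expected. Because this recipe has been tested only narrowly, compare it with WHAM at well-sampled depths, and verify that dropping windows or truncating runs broadens the bands. Treat those bands as somewhat optimistic, and remember that sparse coverage can bias barriers downward.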